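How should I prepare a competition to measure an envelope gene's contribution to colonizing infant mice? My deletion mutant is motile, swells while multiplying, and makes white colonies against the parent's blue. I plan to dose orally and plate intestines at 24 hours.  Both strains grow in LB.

You haven't said what the cells experience before dosing, and physiological states often outlast the conditions that set them. A cancer cell line kept for days in low serum can barely form colonies in agar afterwards, even with full serum restored. Why is unknown.

For you, the corresponding history is culture age. If the swelling disappears when growth stops, your mutant could compete deceptively well.

Overnight inocula can hide most of an envelope mutant's colonization defect, though nobody knows how often. Prepare one mixture with both strains exponential and another with both stationary. Examine both microscopically, and equalise viable doses and handling. For each animal, divide the recovered mutant-to-parent ratio by the plated input ratio. Compare the logged indices between mixtures, and report each with its inoculum phase.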